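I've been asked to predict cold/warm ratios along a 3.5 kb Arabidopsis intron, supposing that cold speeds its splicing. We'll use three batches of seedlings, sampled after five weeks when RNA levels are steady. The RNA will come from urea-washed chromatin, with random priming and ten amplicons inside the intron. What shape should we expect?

The obvious worry is transient cold shock, but sampling at steady state disposes of that. What holds my attention is that each reading could cover two kinds of material, and a strong difference fades when pooled with something that behaves otherwise. Male-enlarged regions of fly brains get overlooked this way when measured within conventional anatomical compartments.

Nascent RNA alone should give a ratio falling toward the 3' end. Yet washed chromatin may also hold excised lariats. Slow 5'-to-3' degradation would weight those toward the 3' end, offsetting the nascent gradient. I could get a flat, lowered ratio and mistake it for reduced initiation. I wouldn't expect that in a typical long mammalian intron, but modelling suggests it at one plant gene.

So I won't promise a slope. I'll tile total RNA from the same seedlings and examine the calibrated warm profile first. If it rises, faster splicing should give a rising total RNA ratio. If it declines, degradation beats elongation, and a rising ratio would instead mean slower splicing. Then I'll fit both fractions together, allowing for lariats and their retained share.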